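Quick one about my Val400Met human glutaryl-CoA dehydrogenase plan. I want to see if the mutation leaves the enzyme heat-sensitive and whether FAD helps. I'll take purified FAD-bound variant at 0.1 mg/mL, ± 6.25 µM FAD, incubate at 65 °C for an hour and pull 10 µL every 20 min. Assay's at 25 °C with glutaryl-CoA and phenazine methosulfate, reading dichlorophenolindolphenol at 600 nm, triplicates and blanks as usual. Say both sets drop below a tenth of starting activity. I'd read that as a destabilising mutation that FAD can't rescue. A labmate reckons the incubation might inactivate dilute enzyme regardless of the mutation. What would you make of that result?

Let's ask what a heat challenge relies on. It reveals a destabilising mutation only if the normal protein survives appreciably better under the same conditions. An hour at 65 °C might suit a thermophile's enzyme, but ours is a human mitochondrial tetramer built for 37 °C. We are probably near or above its unfolding range, where flavin loss and aggregation make inactivation irreversible. Falling below a tenth in an hour needs only a half-life under about 18 minutes, which is entirely plausible for wild type.

Dilution may add to this. At 0.1 mg/mL we have roughly 2.3 µM subunits, so dissociation and adsorption to the tube could contribute, although temperature is probably the larger problem.

We then have to ask whether FAD had a fair chance. At 6.25 µM, it is about a threefold excess over subunits. That could stabilise the enzyme by a few degrees and be useful at 37 °C, yet be overwhelmed at 65 °C. If both sets collapse before the 20-minute sample, even a severalfold difference in rate could be invisible.

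Your labmate's objection holds, so we could conclude only that the variant is inactivated under these conditions and that this much FAD does not prevent it. We need wild type alongside, at matched concentration and flavin occupancy. I would scan roughly 37 to 60 °C, choose a temperature where wild type retains most activity, and sample every few minutes, with no added FAD, 6.25 µM and about 50 µM. Faster loss in the variant would show destabilisation, and slower loss with FAD, at matched final assay FAD, would show protection.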